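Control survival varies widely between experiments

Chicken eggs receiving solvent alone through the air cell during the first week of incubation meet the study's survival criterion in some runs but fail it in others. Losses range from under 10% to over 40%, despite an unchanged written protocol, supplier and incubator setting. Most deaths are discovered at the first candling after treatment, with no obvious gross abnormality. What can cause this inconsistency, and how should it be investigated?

The likeliest cause is variation in how much concentrated solvent reaches the embryo, through handling details that the protocol leaves unstated. In an upright egg, the young embryo floats just beneath the air cell, so solvent probably pools almost directly above it. With DMSO around day 4, even a few minutes standing while a batch is finished may increase deaths. Seal each egg and lay it on its side within seconds, before starting the next, then incubate horizontally with normal turning. The size of this effect is uncertain, and it may not apply to other solvents or older embryos, so test it as below. Keep the volume low, ideally 5 to 10 µl for DMSO or ethanol.

Next comes developmental stage, because tolerance changes quickly during the first week. Egg storage, warm-up time and incubator position all shift the stage reached at a given hour. Store eggs for under a week at 15 to 18 °C, stage a few spares, and candle immediately before dosing so that infertile eggs and earlier deaths are excluded.

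Injection injury and incubation faults are the other main candidates. Mark the air cell, fit a needle stop at 2 to 3 mm, and use a calibrated logger to confirm about 37.5 °C at egg level and 50 to 60% humidity. Use a fresh solvent aliquot for each run.

Start the investigation by comparing good and bad runs for operator, batch size, injection order, time spent upright and egg age. Then randomise one delivery into four groups of about 20: untreated, saline, solvent with immediate horizontal placement, and solvent with 30 minutes upright in the warm. Candle at 6, 24 and 48 hours, and open and stage the dead. Losses in untreated eggs implicate the eggs or incubator, while extra losses with saline implicate technique. Losses mainly in the delayed group implicate time upright, and similar losses in both solvent groups point to the solvent dose.

If mortality remains high, halve the volume, change to an aqueous vehicle, or dose a day or two later if the endpoint allows. Always interleave controls with treated eggs so that both receive the same handling.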